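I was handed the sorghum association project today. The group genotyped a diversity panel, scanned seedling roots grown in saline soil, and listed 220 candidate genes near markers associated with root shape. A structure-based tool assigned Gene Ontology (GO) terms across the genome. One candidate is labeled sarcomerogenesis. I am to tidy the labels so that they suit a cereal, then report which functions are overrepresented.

My first thought is to cut every branch forbidden in plants. But some terms curated for plant genes lie beneath, or regulate, terms defined around animals, so I could erase the development I am looking for. I will assemble the allowed vocabulary from the evidence upward.

1. I need experimentally supported terms from all green plants. Sorghum alone would miss ordinary functions.
2. I will include terms constrained to plants, even unused ones.
3. I will add all ancestors and log which terms brought them in.
4. I will flag taxon conflicts and read the annotations behind each. This deserves most of my time. Real plant processes stay, whatever sits above them. Effects on other organisms can stay where relevant to roots. Apparent computational predictions with manual evidence codes go, after which I recompute the ancestors. I have no estimate of how common conflicts are, so I will count them.
5. Some animal ancestors will enter through good terms. I could follow only "is a" and "part of" links, or keep those ancestors in the graph and hide them in reports. Neither remedy is tested, so I must inspect the outcome.
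6. For each prediction outside the set, I will take the most specific allowed ancestor along every upward path. Sarcomerogenesis should give actomyosin structure organization, among others, which tells me more than a plant slim would. I will save the originals and mark the replacements as hypotheses, treating candidates and background genes alike.

Before testing enrichment, I will explain every experimental annotation lost and trace every remaining animal term to its source. I will also search the exclusions for valid but unannotated functions. Halotropism matters for roots in salt, so I will add it by hand if it is missing.

I cannot claim better accuracy unless a check on held-out experimental annotations supports it.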